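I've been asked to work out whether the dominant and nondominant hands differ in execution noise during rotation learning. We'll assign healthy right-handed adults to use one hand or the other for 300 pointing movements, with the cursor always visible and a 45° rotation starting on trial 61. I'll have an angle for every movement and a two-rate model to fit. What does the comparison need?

Above all, I must free fast planning variance: s² + κ²(m² + P), with shared baseline s², fitted κ, and fast-state mean m and variance P propagated without observed movements. Adaptation raises variance, and constant noise, though fine for learning curves, could turn a planning difference into an apparent execution difference. For each hand, I'll overlay predictions on group-averaged residual variance and lag-one autocovariance. Both rising at onset would favor planning noise, without telling me whether it follows the fast state or error. In that case, I'll compare hands under both scalings.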